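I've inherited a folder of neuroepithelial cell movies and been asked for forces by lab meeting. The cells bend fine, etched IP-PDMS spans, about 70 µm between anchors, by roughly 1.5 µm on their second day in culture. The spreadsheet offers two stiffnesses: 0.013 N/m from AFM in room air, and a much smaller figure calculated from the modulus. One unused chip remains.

Neither entry describes what the cells felt. Going into liquid can soften these spans around sixfold, whereas warmth and culture age should hardly matter over two days. Theory without prestress undershoots even the wet stiffness some three to eight times, so I won't use it, even as a correction. I'll submerge the remaining chip, measure sideways force against midspan displacement with cantilever bending subtracted, and use F = k_wet × δ. Until then, my slide says about 3 nN, provisional, because I haven't verified that sixfold ratio for our prints.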